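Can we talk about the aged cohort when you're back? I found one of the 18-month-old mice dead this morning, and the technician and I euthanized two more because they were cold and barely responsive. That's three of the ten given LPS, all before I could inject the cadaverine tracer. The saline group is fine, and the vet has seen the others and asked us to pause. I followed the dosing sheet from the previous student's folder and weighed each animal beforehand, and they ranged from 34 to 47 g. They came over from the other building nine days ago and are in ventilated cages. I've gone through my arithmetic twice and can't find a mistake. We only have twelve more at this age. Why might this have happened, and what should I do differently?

I'm sorry, that's a rough morning. Your arithmetic is probably fine, and my best guess is that the sheet was written for young mice. Aged mice are much more sensitive to LPS, and dosing by weight compounds this: a 47 g mouse gets nearly twice as much as a 25 g one, though much of the extra weight is fat. A more potent lot, heat loss in ventilated cages and the recent move could also contribute.

1. Stay paused, monitor the survivors with the vet, and request necropsies for underlying disease.
2. Check which age, serotype and lot the sheet assumed, and confirm the stock concentration. See whether the three were the heaviest.
3. Ask whether the seven survivors can still provide tracer data or tissue.
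4. Let the remaining twelve settle for another two weeks. With approval, pilot two at roughly a tenth of the dose, no more than about 0.3 mg/kg, before committing the others.
5. Provide warmth, wet mash and warmed saline. Dose early, check temperature every two to four hours, including overnight, and agree on endpoints beforehand.
6. Consider giving cadaverine at four to six hours, accepting that leakage may be smaller then.

If even low doses are poorly tolerated, comparing baseline leakage in aged and young mice is still worthwhile.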